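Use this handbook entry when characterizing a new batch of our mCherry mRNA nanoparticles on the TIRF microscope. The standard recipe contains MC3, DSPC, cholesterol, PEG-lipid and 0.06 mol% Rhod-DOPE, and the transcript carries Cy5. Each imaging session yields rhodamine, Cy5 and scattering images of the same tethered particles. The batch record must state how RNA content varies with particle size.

These signals come from particles assembled in acid, where positively charged MC3 gathers up RNA and probably the negatively charged Rhod-DOPE with it. Expect rhodamine to measure volume, even though it is attached to a phospholipid.

1. Fit radii from bead-calibrated scattering in 0–30% iodixanol with a Rayleigh–Gans–Debye model, because sizing by fluorescence would assume the answer.
2. Correct all channels for evanescent decay, since it dims larger particles.
3. Separate out RNA-free particles so that they do not distort the fits.
4. Fit log intensity against log radius to obtain the RNA slope a and dye slope b. This is the deciding step, as 3 indicates volume and 2 indicates area.
5. Report both slopes and the Cy5/rhodamine change, (r₂/r₁)^(a−b). Evenly loaded particles should give roughly 1. Expecting a twofold rise per doubling of radius, as for a surface dye, would make a good batch look faulty.
6. Image a labelled PEG-lipid batch and look for a slope near 2, which shows that the setup can recognize area scaling.

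Repeat these checks whenever the recipe changes, because the evidence covers just one ionizable lipid.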